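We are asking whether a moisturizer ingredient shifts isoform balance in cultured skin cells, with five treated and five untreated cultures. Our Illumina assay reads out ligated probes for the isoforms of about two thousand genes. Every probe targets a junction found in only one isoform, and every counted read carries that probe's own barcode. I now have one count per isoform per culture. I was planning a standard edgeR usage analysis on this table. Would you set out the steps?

Your table can go in unchanged. Extra care is needed when software such as Salmon apportions short reads among isoforms that share sequence. That uncertainty inflates variance, so one divides by each transcript's resampling overdispersion for edgeR, limma or DEXSeq, while leaving satuRn's input raw. In your assay, the barcode ties each read to a single isoform. Nothing has been apportioned, and there is nothing to divide out.

1. In edgeR 4.6 or later, build a DGEList from the counts and their gene identifiers.
2. Apply filterByExpr and normLibSizes.
3. Fit glmQLFit with `model.matrix(~ treatment)`. This handles the ordinary variation between cultures.
4. Run diffSplice with the gene identifiers and treatment coefficient.
5. Use topSplice, with t-tests for individual isoforms and Simes or F-tests for genes.

I would stay with edgeR, since satuRn tends to find little with five replicates. Method comparisons are mixed and were not designed around your assay, so inspect the t-test P-value histogram. It should be level except for a rise close to zero.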